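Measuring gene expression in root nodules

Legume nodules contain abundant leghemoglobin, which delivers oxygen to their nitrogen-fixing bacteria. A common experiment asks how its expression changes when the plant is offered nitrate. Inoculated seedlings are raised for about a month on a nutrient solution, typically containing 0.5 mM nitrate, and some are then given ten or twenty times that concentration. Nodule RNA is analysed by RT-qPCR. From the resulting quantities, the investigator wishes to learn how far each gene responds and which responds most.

Such data usually come from a recipe chosen because it does not inhibit nodulation. Leghemoglobin genes, however, can respond to nitrate levels that nodulation tolerates. In Lotus japonicus, expect two days at 0.5 mM to remove between about a third and two thirds of each transcript. Plants on the ordinary recipe may thus be partly treated already.

When the background removes a fraction f and the treated endpoint is unchanged:

apparent fold repression = true fold repression × (1 − f).

The understatement is around twofold and is greatest for the most sensitive gene, so comparisons between genes suffer too.

The essential remedy is a baseline without nitrate. Supply a nitrogen-free medium, such as Broughton and Dilworth, for four weeks from inoculation. During the last two days, leave the controls on it and give other groups 5 or 10 mM KNO₃, or matching KCl. Treat 0.5 mM as a dose of its own, and obtain each gene's f as 1 − (expression at 0.5 mM / expression at 0 mM).

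Sample all groups at one age, because Lb1 and Lb2 decline with maturity. Assay the genes individually, as the abundant and less sensitive Lb3 would dominate a combined measurement. Lotus Lb1 and Lb2 have nearly identical coding regions, so anchor one primer in the 3′ untranslated region of Lb1 and one in the 5′ untranslated region of Lb2. Divide efficiency-corrected quantities by the geometric mean of two verified references, such as ubiquitin and eIF4A, and express them relative to the nitrate-free plants. The KCl group should resemble those plants, and class 1 phytoglobin transcripts should rise at high nitrate, which helps exclude general RNA loss.

These expectations rest on limited evidence from brief exposures in one species and concern only transcripts. Continuous growth at 0.5 mM needs its own group. A low-nitrate background still suits non-fixing plants, or questions about a rise from that level, provided the result is reported as low versus high nitrate.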